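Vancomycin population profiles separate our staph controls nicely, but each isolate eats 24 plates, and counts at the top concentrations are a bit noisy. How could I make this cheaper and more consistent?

I'd switch to spot plating. Put triplicate 10 µL drops of four dilutions on one well dried BHI plate per concentration. Using 0, 0.5, 1, 2, 3 and 4 mg/L takes six plates.

The noise at the top is probably from counting few colonies, so there, also spread 100 to 200 µL of undiluted culture in duplicate and pool the counts. Doing that for the top two concentrations makes ten plates altogether.

Standardise the inoculum, add vancomycin from frozen aliquots to agar at 50°C, and count at 48 hours. Include Mu3 every run, and check that your controls still separate at the usual area ratio of 0.9, keeping your current concentrations if they differ.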